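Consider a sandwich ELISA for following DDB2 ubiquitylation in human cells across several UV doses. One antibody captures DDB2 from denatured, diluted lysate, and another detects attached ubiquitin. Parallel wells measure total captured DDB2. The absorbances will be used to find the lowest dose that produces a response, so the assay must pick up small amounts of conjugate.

Most people would first try boosting the signal by pretreating with a proteasome or p97 inhibitor. However, this can strongly suppress UV-induced DDB2 ubiquitylation, making an effective dose look inactive. The loss occurs inside the cells, whatever instrument reads the lysate. Begin without either drug. Because findings vary among laboratories, test any proposed inhibitor against vehicle, each with and without UV. Divide the blank-corrected ubiquitin signal by captured DDB2, and normalize to unirradiated vehicle. Adopt the inhibitor if the induced signal is maintained or increased. Otherwise, run the dose series without it.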